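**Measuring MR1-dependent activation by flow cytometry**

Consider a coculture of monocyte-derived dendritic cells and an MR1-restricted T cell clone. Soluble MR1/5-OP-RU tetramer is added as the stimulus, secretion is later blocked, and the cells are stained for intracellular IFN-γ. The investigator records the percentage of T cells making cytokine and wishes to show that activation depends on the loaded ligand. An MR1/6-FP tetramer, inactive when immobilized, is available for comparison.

Most people would begin with a generous dose of each tetramer and set the cytokine gate on the 6-FP sample. However, that sample may contain activated cells. In the presence of dendritic cells, concentrated MR1/6-FP can stimulate a clone that ignores the same reagent on plastic. Because this happens during culture, changing the detector offers no protection, and the gate would define a real response as negative.

Set the gate on a coculture that received no tetramer. Prepare matched dilutions of both reagents, extending from well below 0.1 pM to the intended maximum, and include dendritic cells in every sample. Plot two curves. Expect 5-OP-RU to saturate early, while 6-FP may lie flat and then bend upward. Work on the rising part of the agonist curve, at a dose where the control is indistinguishable from untreated coculture.

If the control rises without reaching a plateau, report where it departs from baseline instead of fitting an EC50. This unexplained effect is documented for just one clone, so its size must be measured locally. It does not by itself establish that 6-FP is an agonist.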